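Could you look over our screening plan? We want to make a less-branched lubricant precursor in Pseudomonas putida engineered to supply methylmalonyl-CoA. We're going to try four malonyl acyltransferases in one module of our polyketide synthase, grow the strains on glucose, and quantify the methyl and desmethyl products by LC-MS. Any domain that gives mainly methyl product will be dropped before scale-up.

Add a test of malonyl-CoA supply before dropping anything. In propionate-fed E. coli, limited supply can leave a synthase with a usable malonyl acyltransferase making mostly methyl product. Whether your Pseudomonas behaves similarly is unknown, so check it directly.

1. Express the malonate importer MatC and the malonyl-CoA ligase MatB in the poorly scoring strains, using a promoter suited to your host.
2. Grow each in triplicate with and without neutral disodium malonate, starting at 20 mM. Keep everything else the same.
3. Quantify both products, and divide moles of desmethyl product by moles of methyl product.
4. If the desmethyl titre and the ratio both climb, keep malonate in the screen. If the methyl product merely drops, look at growth and methylmalonyl-CoA supply.
5. If nothing changes, measure intracellular malonyl-CoA by LC-MS. A rise directs you to the enzyme. Without a rise, first try adjusting MatBC expression or the malonate dose.

Keep all four domains through this comparison, then choose among them using both desired titre and ratio.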